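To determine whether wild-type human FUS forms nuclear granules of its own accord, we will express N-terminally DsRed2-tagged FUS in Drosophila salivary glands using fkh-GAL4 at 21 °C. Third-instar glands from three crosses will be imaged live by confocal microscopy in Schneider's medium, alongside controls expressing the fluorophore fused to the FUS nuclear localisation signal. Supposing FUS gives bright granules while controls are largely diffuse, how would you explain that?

Fluorescent tagging assumes that the tag reports location without changing assembly. That usually holds for a monomeric fluorophore on a protein with little tendency to self-associate. DsRed2, however, is an obligate tetramer, and FUS condenses through many weak interactions whose collective strength depends steeply on valency. Joining four FUS chains can substantially lower the concentration needed for condensation, easily enough to turn a diffuse nuclear protein into bright granules.

The control cannot reveal this. DsRed2 carrying only the localisation signal also tetramerises, but lacks the FUS regions that would link tetramers into a network. It should stay diffuse whether FUS condenses unaided or needs the tag's help. GAL4 overexpression pushes in the same direction, and rearing at 21 °C only moderates it.

The granules would therefore most likely be FUS-dependent condensates promoted by DsRed2 tetramerisation. They would not establish that wild-type FUS forms granules of its own accord, although it may. The experiment should be repeated with a monomeric tag such as mEGFP, with a matching control, and checked by immunostaining untagged FUS at comparable nuclear levels. Granules persisting in both would support intrinsic assembly at that expression level.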